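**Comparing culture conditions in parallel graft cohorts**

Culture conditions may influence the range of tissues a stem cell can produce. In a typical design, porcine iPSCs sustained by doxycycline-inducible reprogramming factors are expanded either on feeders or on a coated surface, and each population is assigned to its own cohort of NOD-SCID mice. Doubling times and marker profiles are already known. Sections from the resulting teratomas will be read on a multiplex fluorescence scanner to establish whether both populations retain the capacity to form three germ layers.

The customary design puts every cohort on one calendar, with a short induction followed by at least a month of withdrawal. Its weakness is that transgene dependence can persist after engraftment. Regression may begin within days, and a week can remove half the diameter and close to nine tenths of the volume. A slowly growing cohort has the least tissue to spare and may falsely appear unable to differentiate.

Cohorts should instead be matched on size at withdrawal, with only a brief interval before harvest.

1. Hold both populations in 2 µg/mL doxycycline until they are collected. Deliver 1.5 million cells per mouse subcutaneously, without matrix.
2. Assign a minimum of six animals to each group, allowing for about half to remain tumor-free. Observe uninduced controls over the same total period.
3. Add doxycycline to drinking water at 2 mg/mL from the day of injection. Masses may take two to four weeks to emerge.
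4. Continue until the individual tumor is nearly 10 mm in diameter, allowing approximately seven weeks. Humane limits take precedence.
5. Transfer that animal to plain water and record the diameter daily.
6. Recover the graft after seven days, or sooner if it shrinks to half its diameter or to 5 mm. Regrowth should not be awaited.
7. Pair routine histology with a panel comprising βIII-tubulin, smooth muscle actin, SOX17 and a pig-specific marker. All three lineages can be detectable this early, but only signal in pig cells counts, because host tissue also enters grafts.

A positive cohort has shown three-lineage differentiation after transgene-supported expansion, which falls short of demonstrating complete reprogramming. Some populations yield no tumor despite induction.

The intervals are provisional, being based on one LIF-grown line with an abnormal karyotype. Whether withdrawal is necessary for differentiation, and whether grafts eventually disappear, remain unknown. Investigators seeking more mature structures should chart regression in additional animals before lengthening withdrawal.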